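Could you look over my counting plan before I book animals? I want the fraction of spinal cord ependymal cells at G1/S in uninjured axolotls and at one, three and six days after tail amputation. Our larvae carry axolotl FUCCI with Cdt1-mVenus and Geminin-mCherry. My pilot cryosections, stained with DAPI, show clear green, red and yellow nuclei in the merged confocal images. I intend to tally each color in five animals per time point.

Give every group a long EdU pulse ending at fixation, and count only unlabeled yellow nuclei as G1/S. The Cdt1 probe returns before division, so G2/M cells are yellow too and would inflate your tally.

Try about 12 hours. The pulse should exceed G2 plus M, roughly nine hours in spinal cord, without letting labeled daughters reach their next G1/S. Cells now in G2/M will then have replicated with EdU present, whereas G1/S cells have yet to incorporate any. A brief pulse would miss both.

Pick out mitoses by condensed chromatin first, then assign the remaining EdU-positive yellow nuclei to G2/M. For each animal, calculate:

G1/S fraction = yellow fraction × EdU-negative share of yellow nuclei.

Measure that share in every group. It may be nearly all of them during a synchronized wave after amputation, but you cannot assume that for uninjured cord.

Other labs report mixed results, so run a pilot. Mitoses and most red nuclei should be labeled. Go longer if mitoses lack EdU, and shorter if many green nuclei have it.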